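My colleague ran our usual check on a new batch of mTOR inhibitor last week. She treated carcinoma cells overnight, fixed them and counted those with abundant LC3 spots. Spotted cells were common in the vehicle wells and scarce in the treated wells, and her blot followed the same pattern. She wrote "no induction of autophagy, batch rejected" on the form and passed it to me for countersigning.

I would not countersign yet. Such spotty controls suggest high basal flux, where an active inhibitor can clear autophagosomes faster than it generates them. Her result may be exactly what good drug does.

She should first find which way a trusted batch moves LC3 under the same conditions, and set limits from at least three runs. She should then repeat vehicle and drug with and without chloroquine, checking viability. If the batches lower LC3 alike, chloroquine prevents the decrease, and drug alone abolishes phospho-S6, the new batch passes.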